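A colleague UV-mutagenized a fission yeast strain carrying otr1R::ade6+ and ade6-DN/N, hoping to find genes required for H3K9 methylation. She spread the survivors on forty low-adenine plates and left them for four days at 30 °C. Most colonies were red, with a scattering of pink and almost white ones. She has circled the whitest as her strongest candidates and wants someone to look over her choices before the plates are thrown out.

She should go back for the pinks. Complete loss of H3K9 methylation, as in clr4∆, looks nearly white with ade6-m210 but distinctly pink with her allele, ade6-DN/N. Extra whiteness does not mean less heterochromatin. It can reflect a chaperone or transcription defect, or silencing of a pigment gene.

She should plate the parent and an ade6-DN/N clr4∆ reporter strain under her conditions, then pick colonies matching clr4∆. Near-whites are worth saving separately only if she wants noncanonical regulators. Results differ between labs, so she should check that control's shade before discarding anything.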